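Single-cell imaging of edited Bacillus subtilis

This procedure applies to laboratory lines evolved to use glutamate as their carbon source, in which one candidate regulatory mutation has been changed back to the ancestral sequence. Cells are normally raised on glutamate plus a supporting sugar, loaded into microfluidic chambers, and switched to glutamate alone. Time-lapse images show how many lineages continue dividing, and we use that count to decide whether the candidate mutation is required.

1. Raise cells without glutamate, from recovery plates through the loading culture. This matters most, because glutamate can favor new suppressor mutants even while sugar supports everyone else. Flushing the chip leaves those cells in place, and their divisions make a required mutation seem optional.
2. Compare replacement media, supplying ammonium for nitrogen and trying carbon sources such as malate. No substitute is validated here, and some may reward the same bypass. Keep the one that supports both strains, preserves parental behavior and gives the least escape.
3. Load about eight cultures from separate verified colonies into separate channels, since chambers seeded from one culture share its suppressors. Prepare the evolved parent identically.
4. Switch to glutamate, retaining supplemented channels to demonstrate viability. Score each culture separately for at least five days, because pooled counts conceal uneven escape.
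5. Recover growing revertants and sequence the complete edited gene, as a different change can restore the phenotype. If it is unchanged, retest and sequence the genome. Call the allele dispensable only when growth is uniform and no new mutation explains it.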